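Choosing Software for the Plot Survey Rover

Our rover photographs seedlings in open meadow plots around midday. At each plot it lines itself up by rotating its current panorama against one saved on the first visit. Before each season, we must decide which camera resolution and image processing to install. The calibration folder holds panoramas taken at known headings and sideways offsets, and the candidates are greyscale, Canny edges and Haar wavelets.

1. Add a fourth candidate, greyscale with the sky set to zero in saved and live views. This matters most, because bright sky appears to tie raw matching to nearby outlines, whereas edges and wavelets already suppress it. The change can turn the weakest option into a joint leader.
2. Inspect the mask after thresholding from the histogram. Pale ground must survive, and skyline contrast should fall, since zero is not a tuned value.
3. Run every candidate at 0.5, 1, 2 and 4°/px, starting wavelets with first-level vertical detail magnitudes. Their benefit depends on fine, distant texture that a coarse camera loses.
4. Record the offset at which 10% of positions err by over 22.5°. Try other cutoffs so that an arbitrary limit does not decide the purchase.
5. Repeat with an obstruction and with 5° and 10° of pitch and roll. Obstruction can hurt masked pixels, and slight pitch can ruin coarse edges.
6. Install feature extraction only if it outperforms masked pixels, since otherwise masking delivers the gain. Confirm the choice in the meadow, because this guidance comes mainly from simulation.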